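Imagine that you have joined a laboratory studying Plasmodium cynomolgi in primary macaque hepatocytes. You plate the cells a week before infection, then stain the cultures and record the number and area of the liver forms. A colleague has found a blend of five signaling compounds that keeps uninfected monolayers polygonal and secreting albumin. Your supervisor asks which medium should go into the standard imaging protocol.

You will want to pick the medium with the handsomest cells, but nobody has yet measured a parasite in it. With P. falciparum in human hepatocytes, forskolin, SB431542, IWP2, DAPT and LDN193189 together maintain differentiation while supporting schizont numbers and size poorly. Yet IWP2, SB431542 and DAPT each help alone. Neither a well-kept host nor good ingredients can vouch for a blend.

Those effects may not carry over to your species, so find out. Set up serum-free Williams' E plus B27, that base with each compound separately, and the full blend. Use one donor and one sporozoite batch. Feed daily from the day after plating, and resume treatment after inoculation.

Once schizonts have had time to grow, score their number and area separately. Tally the small dormant forms on their own, and count host nuclei to detect cell loss. Do this in at least three independent experiments. Then choose the additive that improves the readout you need. The blend enters your protocol only if it outperforms both the base and its own best ingredient.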